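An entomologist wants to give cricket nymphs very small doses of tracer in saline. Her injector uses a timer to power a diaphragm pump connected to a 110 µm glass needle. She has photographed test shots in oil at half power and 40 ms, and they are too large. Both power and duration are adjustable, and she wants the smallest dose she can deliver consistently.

Each drop forms only after the motor has started and raised the line pressure past the capillary threshold, 2γ/R, where γ is interfacial tension and R is meniscus radius.

**1. Which settings should she try next?**

She should use full power and 10 ms, then cut 1–2 ms at a time, firing several shots per setting. When misses appear or scatter jumps, she goes back one step. Volumes follow from the diameters as V = πd³/6, and a few tens of nanoliters is a reasonable expectation.

**2. Why would reducing the power disappoint her?**

A weakly driven pump probably reaches the threshold late and inconsistently. It fires dependably only with longer pulses, which roughly doubles the smallest usable dose. This explanation is unconfirmed and pumps differ, so she can check the effect by repeating the sweep at half power.

**3. Will the setting carry over to the nymphs?**

It may not, because tissue adds backpressure. She should verify it with fresh drops in oil, then recheck pressure and duration under injection conditions.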